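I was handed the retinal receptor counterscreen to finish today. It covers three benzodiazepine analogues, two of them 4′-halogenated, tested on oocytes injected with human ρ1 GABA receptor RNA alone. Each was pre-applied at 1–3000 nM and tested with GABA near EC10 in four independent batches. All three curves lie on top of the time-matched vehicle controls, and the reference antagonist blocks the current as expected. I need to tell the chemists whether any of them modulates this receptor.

Ordinarily I would divide by the GABA control and read a flat curve as no modulation, which can miss benzodiazepine-site potentiation cancelling inhibition elsewhere. On α1β2γ2, I would run full curves in flumazenil, especially with those halogens, and look for a drop below the GABA-plus-flumazenil baseline.

But these oocytes received only ρ1, and ρ1 homomers have no classical benzodiazepine site. The potentiation that would do the masking cannot occur, so the ordinary reading holds. I will send the vehicle-corrected ratios and report no detectable ρ1 modulation up to 3 µM under these conditions.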